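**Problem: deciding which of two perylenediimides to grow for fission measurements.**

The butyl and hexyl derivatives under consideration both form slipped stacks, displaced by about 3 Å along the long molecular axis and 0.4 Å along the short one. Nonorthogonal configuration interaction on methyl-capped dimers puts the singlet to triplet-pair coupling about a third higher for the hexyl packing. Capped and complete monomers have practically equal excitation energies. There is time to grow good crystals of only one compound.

Choosing the hexyl compound now could mean growing the more weakly coupled crystal. At these slips, chain hydrogens tend to sit near carbons carrying the neighbour's active orbitals. Methyl caps lose those contacts, as do hydrogen caps. The coupling can then be wrong by up to about twofold, or fourfold in rate, while monomer energies stay put. Because the error runs in either direction, a common scaling factor cannot rescue the ranking.

1. Locate the contacts in both intact dimers.
2. Rebuild each model with at least ethyl groups, extending through the contacting atoms. Preserve the crystal's chain orientation, slips and spacing.
3. Recompute with both charge-transfer configurations mixed into the singlet and triplet-pair states, checking bright and dark excitons.
4. Compare each coupling with its full-chain value at one affordable level, and extend any cap that fails.
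5. Name a winner only if the gap clearly exceeds the residual error.

Do not skip step 4. Support for ethyl is computational and narrow, and the contact explanation is inferred from geometry.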